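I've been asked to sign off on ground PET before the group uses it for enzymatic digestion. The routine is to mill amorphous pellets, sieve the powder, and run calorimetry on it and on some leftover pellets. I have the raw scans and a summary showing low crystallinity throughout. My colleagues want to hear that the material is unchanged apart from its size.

What could that summary miss? Milling can stiffen mobile amorphous PET into a rigid amorphous state that enzymes digest less readily, while crystallinity stays put. Only the mobile part produces the glass-transition step, so I need its height, ΔCp, from calibrated first heatings.

I'll divide the baseline gap at the midpoint, in W/g, by the heating rate in K/s. Dividing that by 0.405 J/(g·K) gives the mobile fraction. Subtracting the mobile and crystalline fractions from one leaves the rigid fraction. I'll sign only if all three match the unground pellets within uncertainty.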